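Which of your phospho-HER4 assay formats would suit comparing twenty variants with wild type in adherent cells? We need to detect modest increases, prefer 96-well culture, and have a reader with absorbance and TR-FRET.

I'd choose a sandwich TR-FRET assay, measuring phospho-HER4 and total HER4 from the same lysate. It suits your reader, and having no wash steps helps the precision you need for modest increases. I'm not a supplier, so confirm kit availability, the phosphosite and reader compatibility with the vendor, and check that your variants and isoform retain the antibody epitopes.

Use the two-plate format, culturing and lysing in 96 wells, then splitting each lysate into a white low-volume detection plate. Typically you lyse in 50 µL and transfer 16 µL per assay, but follow the kit's volumes. For a first pass, seed 20,000 to 30,000 cells per well, starve for four hours to overnight, and treat for ten minutes with no ligand, a near-EC50 dose of NRG1 or a saturating dose of about 100 ng/mL. Modest activation may show best with little or no ligand.

Activating HER4 variants can match wild type after a pulse yet separate under prolonged deprivation, so treat negatives as undetermined and retest them. For stable MCF10A lines, seed about 2,000 per well, then culture for eight days with serum but no EGF, with and without 50 ng/mL NRG1 throughout. The best duration is uncertain, so run a time course in other cells.

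An absorbance sandwich ELISA is the best alternative, and is preferable if expression is low or you can't source a suitable TR-FRET pair. HER4 capture with pan-phosphotyrosine detection also avoids relying on one site, though it takes more lysate and handling. I'd put fixed-cell ELISA last, because it relies on a single phospho antibody that may cross-react with EGFR or HER2.

Before buying for all twenty, pilot wild type, empty vector, kinase-dead HER4 and a known activator such as S303F with a lysate dilution series. Overexpressed receptor can saturate the total assay or even lower its signal, falsely raising phospho/total. Aim for replicate CVs near 10% to resolve a 1.5-fold change.

For the full comparison, run triplicate wells on three separate days with wild type and the activator on every plate. Unless those two separate, negatives are uninformative. Confirm hits by western blot.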